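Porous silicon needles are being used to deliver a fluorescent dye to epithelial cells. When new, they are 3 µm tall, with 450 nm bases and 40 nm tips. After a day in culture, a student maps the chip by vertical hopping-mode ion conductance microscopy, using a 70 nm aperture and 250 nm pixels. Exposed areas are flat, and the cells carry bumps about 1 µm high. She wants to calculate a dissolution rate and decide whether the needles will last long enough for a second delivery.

Question 1. Can these heights support a dissolution rate?

They cannot, because intact needles could produce the same map. For height H, the wall angle from vertical is arctan[(base width − tip width)/(2H)], here arctan(410/6000), or about 4°. The apex is also narrower than the aperture and far smaller than a pixel. Such a needle barely impedes the current, so the setpoint may be reached only near the substrate. The familiar expectation of a broadened, full-height peak fails, and all 3 µm could be wrongly counted as dissolved. The bumps could be either stumps or membrane surrounding intact needles whose protruding tips go undetected.

Question 2. How should she obtain usable heights?

She should angle the pipette and its hopping axis toward the walls' normal, for example at θ = 33° above the chip. Merely shrinking the pixels would not improve wall sensitivity. Isolated needles then require hops exceeding H/sin θ, about 5.5 µm. Each casts a shadow of H/tan θ, about 4.6 µm, so she should turn the chip to view hidden faces. Raw profiles will look like steps. She must correct the slope and convert to substrate coordinates, where height is w sin θ + u cos θ. Here w runs back along the pipette, and u is perpendicular to it and upward.

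Question 3. What must she verify before deciding on a second delivery?

She needs to show that her aperture, setpoint and pixel size recover a fresh array, with spacing and shape matching electron microscopy. She should examine that array afterward for breakage, since the effect rests on limited observations, with no known threshold angle and with sideways contact still possible. She should also measure noise on a calibration grid at 33°. Only then should she compare corrected heights across culture times and estimate a rate from losses clearly exceeding her measurement uncertainty.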